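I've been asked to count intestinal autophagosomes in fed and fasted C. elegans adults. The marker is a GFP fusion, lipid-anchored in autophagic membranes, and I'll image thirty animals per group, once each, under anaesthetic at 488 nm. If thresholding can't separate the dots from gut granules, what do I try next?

I'm protecting a whole living specimen in order to read one tethered label. Things that are fastened down often withstand conditions that strip away everything else. In splicing experiments, the exon junction complex stays on RNA through a detergent that removes looser partners, because it is locked around the strand.

My label is fastened to a membrane. If I consider only gentle options, I may keep counting granules as autophagosomes, or discard real dots along with them.

The useful fact, which I couldn't have deduced, is that brief 95°C water fixation nearly erases gut autofluorescence at 488 and 561 nm, whereas autophagic membrane reporters generally persist in place. The reason is unknown.

I'll add about 1 ml of 95°C water to rinsed worms, without levamisole, cool promptly, and find the shortest effective exposure up to a minute. Untagged worms should go dark. Since soluble marker preserves poorly and the lumen changes shape, I'll check dots in granule-free regions against live siblings, in both groups, at identical settings.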